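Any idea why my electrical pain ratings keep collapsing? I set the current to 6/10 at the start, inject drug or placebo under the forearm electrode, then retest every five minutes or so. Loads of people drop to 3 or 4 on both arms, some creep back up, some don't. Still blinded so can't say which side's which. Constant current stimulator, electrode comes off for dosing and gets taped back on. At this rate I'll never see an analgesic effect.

My best bet is habituation, with electrode replacement adding the erratic recovery. Constant current doesn't compensate for changed position or contact area. Injected fluid can also alter the current path, and expecting relief can lower both sides.

Pilot three sites in a few people: electrode untouched, electrode replaced, and saline plus replacement. Decline at the first suggests habituation, while extra change at the others implicates replacement or injection, respectively.

For habituation, give practice trains, then recalibrate until three ratings five minutes apart agree within one point. For placement, outline the electrode and standardise gel and taping. For fluid effects, minimise volume and let the bleb settle if drug duration allows.

If drift persists, measure the current needed to reach 6/10 instead. Stay blinded, since the paired comparison may still reveal analgesia.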